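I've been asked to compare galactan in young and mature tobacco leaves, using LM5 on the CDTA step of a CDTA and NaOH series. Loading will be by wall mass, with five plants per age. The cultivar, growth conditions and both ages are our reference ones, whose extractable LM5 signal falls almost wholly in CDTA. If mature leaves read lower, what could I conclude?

Water content changes with age, but loading by wall mass removes that worry. I would be judging two extracts by one, though, which fails if an appreciable part of the target travels in the other. Spikemoss is such a case: its pectin epitopes, even JIM5's, turn up mainly in NaOH, so CDTA alone suggests a false scarcity.

Could ageing move my signal into alkali? The distribution is already established for both ages, in this cultivar under these conditions, and NaOH contributes next to nothing. A consistent drop would therefore mean less extractable LM5 epitope per unit of wall in mature leaves. I'll probe the CDTA extracts as planned and report it in those terms.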